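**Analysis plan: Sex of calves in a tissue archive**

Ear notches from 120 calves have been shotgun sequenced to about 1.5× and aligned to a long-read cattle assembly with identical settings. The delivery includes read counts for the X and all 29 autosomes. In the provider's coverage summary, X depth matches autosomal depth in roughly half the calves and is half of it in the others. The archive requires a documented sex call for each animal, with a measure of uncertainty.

A call read hastily off the coverage summary would omit the required uncertainty and could give a noisy library a firm label. We will therefore calculate a confidence interval for each calf's X-to-autosome coverage ratio, Rx.

In livestock, the choice of thresholds can also matter. Some references depress Rx in both sexes, and sheep mapped to Oar_v4.0 give female values about a quarter below theory. Conventional thresholds then leave normal females unclassified and must be moved into the gap between the observed groups. Our calves already group at 1.0 and 0.5, so that problem is absent and the conventional thresholds will be used.

Each chromosome's mapped reads will be divided by its length. Dividing the X result by each autosomal result gives 29 ratios, whose mean is Rx and whose standard deviation divided by √29 is the standard error. The interval will be Rx plus or minus 1.96 standard errors. Calves will be registered as XX when the entire interval exceeds 0.80, as XY when it lies entirely under 0.60, and as undetermined in all other cases.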